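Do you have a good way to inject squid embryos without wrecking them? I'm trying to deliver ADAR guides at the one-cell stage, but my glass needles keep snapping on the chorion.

Switch to bevelled quartz needles and, if the chorion still resists, nick it first. Quartz is much stiffer than borosilicate, and entering through a small cut made with micro-scissors is how the Doryteuthis pealeii CRISPR knockouts were done.

1. Start with jelly-free eggs. Fertilise in vitro for Doryteuthis, or peel the jelly layers from freshly laid bobtail eggs, since residue deflects and clogs tips.

2. Seat the eggs in snug agarose grooves, about 1 to 2% in filtered seawater, with the far end supported so they can't roll. Keep them at their normal culture temperature.

3. Pull a short, stiff taper and bevel at roughly 20 to 30 degrees to an opening of a few microns. Quartz needs a laser puller, which an electrophysiology lab may have.

4. Once the chorion has lifted and the blastodisc is visible, make the smallest nick you can over the animal pole. Large cuts let the embryo bulge out.

5. Advance along the needle's axis, square to the surface, because sideways load is what snaps tips. Stay shallow in the blastodisc, since material left in the yolk reaches the cells poorly.

6. Spin the injection mix for ten minutes at top speed before loading, and include fluorescent dextran. Calibrate drops in oil, starting around 100 pL and adjusting for survival, with slight balance pressure to stop backflow.

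7. Rear the embryos sparsely on agarose in filtered seawater with antibiotics, changing it daily and removing dead ones.

For the first session, compare about 20 each of untouched, nicked-only, dye-only and guide-injected embryos. Scoring cleavage and next-day survival will tell you whether losses come from the cut, the injection or the guides.

If you can't get quartz, try bevelled thick-walled borosilicate through the nick, with a piezo drive if available. If you run out of time, inject both cells at the two-cell stage, or just one for a rough internal control, accepting more mosaicism.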